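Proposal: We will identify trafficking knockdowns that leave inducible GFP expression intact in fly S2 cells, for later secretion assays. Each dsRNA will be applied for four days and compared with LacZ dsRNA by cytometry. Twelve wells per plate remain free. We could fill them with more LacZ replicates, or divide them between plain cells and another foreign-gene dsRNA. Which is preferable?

Review: Every call rests on one sequence presumed silent. If such a standard shares the candidates' activity, that activity cancels out. Splicing reporters suffer this when a "neutral" insert itself suppresses a splice site, making real suppressors appear inactive.

LacZ dsRNA can itself reduce expression, possibly through a stray match to a host transcript. Knockdowns that reduce it equally would pass, and their low output could later be mistaken for a secretion defect. Extra LacZ wells would only measure that biased baseline more precisely.

Take the second option. Induce all wells identically, and estimate each control's per-cell intensity relative to untreated cells over independent experiments. Replace LacZ if it alone is low. Until then, report candidates only as indistinguishable from a control of untested neutrality.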